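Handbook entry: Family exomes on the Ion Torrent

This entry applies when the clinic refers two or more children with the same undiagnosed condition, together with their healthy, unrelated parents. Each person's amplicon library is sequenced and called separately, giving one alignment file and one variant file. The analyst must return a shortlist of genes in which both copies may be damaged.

1. List all genes where the affected children share at least two rare heterozygous coding or splice-region variants. Ignore parental genotypes for now, because requiring them lets one missed call erase the causal gene.

2. Add the parents to establish phase. Rank paternal-plus-maternal pairs highest, but retain variants called in neither parent, since siblings rarely acquire identical mutations independently.

3. Open both parents' alignments at those sites before rejecting anything, even where the genotype is confidently reference. This instrument struggles with homopolymers, and parental reads resembling the children's support inheritance.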